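A large change in one part looks small once averaged with parts that stay put. I met this twice in today's reading.

The kinase Akt binds a tiny share of the cell's TSC protein complexes. Insulin alters the makeup of that share, yet isolating all the complexes shows nothing, because the untouched majority dominates.

Similarly, people slow down when a practised sequence of key presses is replaced, but begin adapting within a few repetitions. Averaging the whole block probably understates the initial jolt. Both summaries bury the informative portion.

Now for my own job.

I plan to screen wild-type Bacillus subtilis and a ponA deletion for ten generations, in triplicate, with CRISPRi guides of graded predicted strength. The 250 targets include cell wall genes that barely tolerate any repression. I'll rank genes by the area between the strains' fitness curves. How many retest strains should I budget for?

That depends on the hit list, and area is another average. For touchy genes, most guides drive both strains to the fitness floor. Those guides are my unbound complexes, or my late key presses. Only the weakest can show the mutant becoming more sensitive still, so a budget based on area could omit the wall genes I most want.

I'll therefore also compare fitted fitness at zero predicted strength, leaving the intercept free because even those guides can repress. A gene qualifies if the 95% interval for either score excludes zero, provided that several weak guides support any intercept difference. I'll report the union of the two lists and budget from that, at six constructions per important hit: a weak, a strong and a non-targeting guide in each background.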